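Injecting a poorly absorbed antibiotic is meant to show what the drug does to a rat when its gut bacteria are spared. Yet repeated abdominal injections of vancomycin lower bacteria-related blood metabolites much as oral doses do, possibly because some drug arrives through bile. Subtracting the injected group can therefore understate the microbial contribution.

In general, two groups may agree because both have been affected.

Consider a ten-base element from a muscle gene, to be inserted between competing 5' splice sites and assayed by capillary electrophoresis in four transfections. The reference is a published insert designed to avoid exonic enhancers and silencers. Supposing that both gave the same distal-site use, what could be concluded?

The reference, like the injection, is only presumed to leave the process alone. If it acts as the element does, subtraction erases both effects and a real regulator is declared inert.

An insert free of exonic signals can still carry an intronic element, and these commonly suppress the intron-proximal site. Report the candidate as indistinguishable from this insert, with its activity unresolved. To resolve it, screen controls and their junctions against conserved intronic motifs, including every family member. Measure six to nine unrelated controls of equal length, since screening misses some active ones. Remove, and report, those with both a motif and the predicted shift, and retest the candidate against the remaining average.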